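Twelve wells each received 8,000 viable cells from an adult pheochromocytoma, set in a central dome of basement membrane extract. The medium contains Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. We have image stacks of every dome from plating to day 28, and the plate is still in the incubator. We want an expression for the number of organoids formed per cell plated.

Start from where the cells go. Some migrate out and can form organoids beyond the dome from about day 14. Others form an internal web that contracts into a dense cluster. A dome count therefore omits outside organoids and may add a false one. Correcting both errors gives:

Yield = (outside organoids + inside organoid-like structures) / 8,000.

Obtain each term separately from wall-to-wall scans, using one size threshold and excluding dense clusters and plated aggregates. Feed gently and harvest the surrounding floor too. This pattern is thinly documented, so confirm it in your scans.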